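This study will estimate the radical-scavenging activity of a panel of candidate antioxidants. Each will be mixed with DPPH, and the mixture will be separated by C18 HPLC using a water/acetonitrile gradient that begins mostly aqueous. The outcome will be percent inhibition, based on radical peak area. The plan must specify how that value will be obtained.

Because such gradients can mimic scavenging by converting DPPH to DPPH-H, we will first compare DPPH alone under gradient and isocratic 60% acetonitrile elution, otherwise identically and without acetic acid. Agreement will leave our concentration unchanged.

Less radical (517 nm) and more DPPH-H (330 nm) under the gradient will prompt a 0.5–2.5 mM series to find where their ratio plateaus, excluding detector saturation. We will try a final concentration there, such as 2.5 mM for a plateau from 2 mM, and recheck. Inhibition will be 100 × (1 − sample area/control area), using a same-gradient DPPH-only control.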